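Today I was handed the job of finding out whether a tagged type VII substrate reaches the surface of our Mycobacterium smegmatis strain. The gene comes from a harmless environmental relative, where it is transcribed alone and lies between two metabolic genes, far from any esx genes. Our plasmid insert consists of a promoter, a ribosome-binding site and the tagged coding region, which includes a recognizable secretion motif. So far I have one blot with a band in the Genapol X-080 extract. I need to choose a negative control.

My first thought is to mutate the motif. When would that let me down? A substrate encoded with its own upstream esx pair can lose its supernatant band after a motif mutation and still be fully extractable. The evidence is limited to one protein and the mechanism is unsettled, though the Esx partners might supply their own targeting information. With that arrangement, I would delete the pair first.

My gene has no such pair, either at its native locus or on the plasmid. Motif mutations do block surface localization of some other substrates, so I will use the ordinary control.

1. I will change the motif tyrosine to alanine, leave the promoter, ribosome-binding site and tag alone, and sequence the construct.
2. I will grow the original and mutant strains together under the same conditions and harvest equal amounts at matching density, saving whole cells and filtered supernatant.
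3. I will treat the remaining intact cells with Genapol, spin them down, and keep both the extract and the extracted pellet.
4. I will blot all four fractions for the tag. My question concerns the extract, so I must look at that lane directly.
5. I will probe a cytoplasmic protein to check for lysis, and a native surface protein to check that extraction and general export work in both strains.
6. I will make sure that the mutant protein is plentiful enough in cells for an empty extract to mean something. It does not have to accumulate, since blocked substrates often do not.
7. I will accept the control if the protein is in the cells and missing from both extract and supernatant. Otherwise, I will test a mutant of the responsible secretion system.
8. I will immunostain intact bacteria for independent evidence of exposure.

I can order the mutagenesis primers this afternoon.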